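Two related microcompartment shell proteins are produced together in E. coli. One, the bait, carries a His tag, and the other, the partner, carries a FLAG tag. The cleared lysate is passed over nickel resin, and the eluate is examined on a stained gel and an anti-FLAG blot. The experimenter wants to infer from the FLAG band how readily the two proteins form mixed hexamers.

Roughly, signal = bait recovered × partner per bait × fraction of partner retaining readable FLAG. Tag position can affect each factor, so a faint band need not mean poor mixing. Synechocystis CcmK4 appears proteolysed when tagged C-terminally, and same-end tagging weakens its signal with CcmK3. Therefore pair N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3. That preference rests on qualitative blots and may not transfer. For untested pairs, co-express all four position combinations beside a His-bait/FLAG-bait control showing efficient mixing. Before making mutants, choose the arrangement giving abundant, intact bait and the strongest partner band.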